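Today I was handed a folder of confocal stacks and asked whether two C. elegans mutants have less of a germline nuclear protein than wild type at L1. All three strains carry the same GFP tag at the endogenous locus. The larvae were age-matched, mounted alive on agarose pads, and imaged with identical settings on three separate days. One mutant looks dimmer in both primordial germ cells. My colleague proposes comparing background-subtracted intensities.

My first thought is whether the preparation could make one strain look dim. That can happen when L1s are opened with pronase for antibody staining. Strains digest at very different rates, so a shared time can leave one impermeable, and each tube has to be stopped when fragments and single cells begin to rise.

These animals were mounted alive, though, and the light comes from GFP made inside their cells. Nothing was digested, and no detection reagent had to cross the cuticle. Differences in pronase sensitivity cannot explain this signal, so my colleague's plan is appropriate.

I'll hide the genotype labels, make sure the nuclei aren't saturated, and outline them by the same rule throughout. Then I'll subtract background from each mean intensity and average the two germ cells to get one value per larva. I'll compare strains with imaging day accounted for. If the dimmer mutant holds up across days, I'll report that it has reduced nuclear signal from the tagged protein.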